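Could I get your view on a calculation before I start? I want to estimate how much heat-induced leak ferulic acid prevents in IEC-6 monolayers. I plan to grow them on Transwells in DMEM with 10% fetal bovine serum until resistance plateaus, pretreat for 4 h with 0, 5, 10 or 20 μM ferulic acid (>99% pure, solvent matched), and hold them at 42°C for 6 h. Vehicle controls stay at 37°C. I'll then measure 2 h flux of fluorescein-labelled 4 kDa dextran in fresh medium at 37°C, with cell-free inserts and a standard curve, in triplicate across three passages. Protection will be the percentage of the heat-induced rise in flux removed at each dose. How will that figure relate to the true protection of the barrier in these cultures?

The main thing I would check is whether flux scales with monolayer permeability, since the filter and unstirred layers add resistance in series. IEC-6 layers are fairly leaky, and if heated wells approached the cell-free flux, the response would compress and partial protection would be understated. However, if control and heated wells pass 10% and 20% of the cell-free flux, a true 50% protection reads as roughly 47%. Your blank inserts will show whether you are in that range.

Ferulic acid could in principle disturb the fluorescence, but it absorbs in the ultraviolet, well away from fluorescein excitation, and the fresh medium removes most of it. Some junctional repair may also occur during the 2 h at 37°C. It would have to be rapid and very unequal between groups to mislead you, and otherwise it simply makes this a measure of leak over the first two hours after heating.

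Your figure should therefore track true protection against 4 kDa leak closely, provided heat produces a clear rise. Calculate 100 × (heated vehicle − heated treated)/(heated vehicle − 37°C vehicle) within each passage. If heated flux is a large fraction of the blank, first correct the permeabilities using 1/P(monolayer) = 1/P(total) − 1/P(blank).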